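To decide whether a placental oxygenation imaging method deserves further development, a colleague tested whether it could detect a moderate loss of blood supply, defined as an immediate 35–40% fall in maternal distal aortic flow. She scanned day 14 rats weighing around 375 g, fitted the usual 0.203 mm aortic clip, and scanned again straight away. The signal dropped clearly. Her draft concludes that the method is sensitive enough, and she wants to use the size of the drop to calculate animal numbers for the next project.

Both the sensitivity claim and the animal numbers depend on how much flow the clip removed. A 0.23 mm gap cuts distal aortic flow by roughly 85% at placement, and her tighter clip should be at least as severe. She has therefore probably shown that the method detects near occlusion. A moderate restriction may give a much smaller signal, leaving the next project with too few animals.

The choice was understandable, because these clips are commonly said to reduce perfusion by about 40%. However, pressure and flow are different quantities, and the milder tissue deficits seen days later probably reflect compensation. Her scans were taken within minutes. I recommend the following steps.

1. Keep the target explicit as a 35–40% reduction in distal aortic flow immediately after clipping. Accept outside calibrations only if vessel, quantity and timing all agree.

2. Prepare clips at 0.43 mm, with 0.38 and 0.48 mm as alternatives. The middle size comes from older work and needs local confirmation.

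3. In pilot dams, seat a transit-time probe beyond the clip position, between the renal arteries and the iliac bifurcation. Under stable anesthesia, collect ten minutes of flow before placement and five minutes after it.

4. Work out each animal's percentage loss as 100 × (1 − post-clip flow / pre-clip flow).

5. Go wider when the loss is too large and narrower when it is too small. Make fine adjustments, since flow does not change in proportion to gap. Repeat this sizing if body size or clip design changes.

6. Redo the imaging with the calibrated clip. Base the development decision and the sample size on that signal change and its variability.

If dams will recover from surgery, monitor their hindlimbs, fetal survival and blood pressure, without assuming that the wider clip causes the usual hypertension. The existing scans remain useful when reported as a response to severe restriction.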